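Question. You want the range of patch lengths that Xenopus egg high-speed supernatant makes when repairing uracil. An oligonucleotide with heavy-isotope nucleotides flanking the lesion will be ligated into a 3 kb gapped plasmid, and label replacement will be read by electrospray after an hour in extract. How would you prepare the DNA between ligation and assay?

Model answer. This substrate gets its shape from the way it is assembled. Shape can influence which proteins gather on a molecule, so an apparent limit of the enzymes may belong to the material offered to them.

Here ligation gives a relaxed circle, on which egg extract largely stops at two nucleotides if the downstream sequence is GC-rich. We could wrongly conclude that it cannot go further. On negatively supercoiled DNA, about two-thirds of patches are longer, probably because proteins assemble differently before incision.

I would therefore remove unsealed molecules with exonuclease and split the preparation. Half receives DNA gyrase and ATP for about three hours at 37°C, and half is mock-treated. After phenol extraction and precipitation, I would confirm supercoiling on a chloroquine gel, assay both forms together, and report each distribution with its topology.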